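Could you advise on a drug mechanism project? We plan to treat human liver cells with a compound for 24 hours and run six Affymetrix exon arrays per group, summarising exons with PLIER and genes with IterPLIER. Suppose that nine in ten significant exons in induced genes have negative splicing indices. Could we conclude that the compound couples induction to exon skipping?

Consider what the index assumes: that a signal and its reference move in proportion. When the reference moves further, correction overshoots. In one mass spectrometric assay for chlorine, phosphorus depletes the reference ions more than the chlorine signal, so normalising overestimates chlorine.

Your reference is the gene estimate, and an overstated rise would make ordinary exons seem to lag behind. You could be crediting the compound with a mechanism produced by arithmetic.

IterPLIER gene changes do tend to exceed PLIER exon changes, so that result would not establish coupling. Look at repressed genes, where this artefact gives apparent inclusion. Then summarise both levels with RMA, check that the splicing index no longer tracks gene fold change, and confirm surviving events by RT-PCR.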